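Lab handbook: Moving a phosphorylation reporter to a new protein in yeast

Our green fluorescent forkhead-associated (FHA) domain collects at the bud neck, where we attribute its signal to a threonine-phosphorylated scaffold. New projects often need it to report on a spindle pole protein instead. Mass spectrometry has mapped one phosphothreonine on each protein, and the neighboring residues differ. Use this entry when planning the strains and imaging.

1. Change each phosphothreonine to alanine, then check localization and cell shape in your imaging medium. This identifies the recruiter. Removing it may reveal no replacement.
2. Image FHA domains with different peptide preferences. If all follow the scaffold, it may supply most of the accessible phosphothreonine.
3. Use motif swaps only for diagnosis, confirming that both chimeras stay phosphorylated. Whole proteins offer contacts beyond the peptide, so even exchanging the preferred +3 residue may neither free the reporter nor redirect it.
4. Model the domain with each complete phosphoprotein. Compare interfaces and predicted aligned errors for contacts unique to the scaffold, because both may dock confidently.
5. Mutate a candidate contact on the scaffold, on the reporter, and on both. Weaker recruitment from either side supports it, provided phosphorylation and reporter levels hold and no aggregates appear.
6. Try transferring that surface with the motif, in a strain lacking the original site. This is unproven, so require any pole signal to depend on the kinase and new threonine.

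These precautions rest on limited bacterial evidence, so let your yeast controls decide.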